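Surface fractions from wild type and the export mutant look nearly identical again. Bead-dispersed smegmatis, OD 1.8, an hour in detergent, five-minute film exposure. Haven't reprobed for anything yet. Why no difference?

My best bet is that both fractions contain protein leaked from damaged cells. Bead dispersal, a dense culture and an hour in detergent all encourage that. Five minutes on film may also be saturating the bands and hiding a real difference.

Reprobe this membrane for a cytoplasmic marker such as GroEL2 or RpoB, ideally alongside whole-cell lysate. A strong signal in both surface fractions points to leakage. Before stripping, add fresh substrate and take exposures of 5, 15 and 60 seconds. If the strains separate, saturation was contributing.

Next time, harvest at OD 0.6 to 0.8, skip the beads and resuspend gently. Extract equal wet weights for 15 to 30 minutes at room temperature in mild detergent, such as 0.5% Genapol X-080. Spin the extract twice, leaving liquid above the pellet, since stray cells release their contents when boiled. Load equal cell equivalents with a twofold dilution series.

If the marker is absent and unsaturated bands still match, the detergent may be extracting unexported protein from the envelope. Confirm the mutant's genotype, check the band against a strain lacking your target, and compare culture filtrates or intact-cell antibody staining instead. If yours is a type VII secretion motif mutant, the protein may stay extractable even though release into the medium is blocked. In that case, try deleting the substrate's own upstream esx pair, if it has one, and check that the protein is still made.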